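A frog biologist would naturally assume that larvae kept in clean water without food are fasting. Yet they can fill their guts and pass feces, possibly from swallowing microbes or debris. Moving them into water may have provided the very thing that was being withheld.

A microscopist might equally assume that an undrugged brain slice is unstimulated. But its neurotensin receptors can already have retreated into the cells, probably in response to peptide released by the blade. An activating drug then appears to do less than it really can.

In each case, routine handling seems to administer a treatment that nobody recorded.

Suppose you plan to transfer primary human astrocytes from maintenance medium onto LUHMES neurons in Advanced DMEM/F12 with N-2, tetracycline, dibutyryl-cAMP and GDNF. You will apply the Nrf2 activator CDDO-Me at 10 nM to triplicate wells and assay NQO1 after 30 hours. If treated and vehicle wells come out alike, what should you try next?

Like the larvae, your astrocytes enter a new liquid, and like the slice, they may respond before dosing. Equal readings could then mean that both groups are induced, and you would be abandoning a sound compound.

We recommend changing the basal medium first. Advanced DMEM/F12-based medium can elevate astrocytic Nrf2 enough to erase the effect of Keap1-directed drugs in co-culture. The ingredient remains unknown, but the rise needs neither neurons, cAMP nor GDNF, and tetracycline and N-2 have not been implicated. Removing supplements is therefore a poor bet, as is adding replicates.

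Start with Neurobasal and B-27, comparing it with both existing media on astrocytes alone, with and without your drug. You want vehicle activity close to the maintenance level and induction intact. Support for this substitute is limited to astrocytes alone, with 20 mM added KCl, so finish by checking neuronal differentiation and drug response in your co-culture.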